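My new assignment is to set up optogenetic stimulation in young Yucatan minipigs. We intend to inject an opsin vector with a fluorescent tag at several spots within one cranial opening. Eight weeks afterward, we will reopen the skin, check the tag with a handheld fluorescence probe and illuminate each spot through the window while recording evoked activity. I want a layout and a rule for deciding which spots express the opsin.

An even grid is tempting, but in these pigs lateral sites end up under bone over such an interval, while medial ones stay visible. The evidence is limited and the cause unsettled. Bone would obstruct both my probe and my stimulation light, so two negative readings could still come from a successful injection.

I will inject toward the midline side, avoiding the sagittal sinus and cortical vessels, and map the spots against those vessels. At reopening I will locate each spot, extend the hole over any that are covered and resecure the window. Only then will I judge expression.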